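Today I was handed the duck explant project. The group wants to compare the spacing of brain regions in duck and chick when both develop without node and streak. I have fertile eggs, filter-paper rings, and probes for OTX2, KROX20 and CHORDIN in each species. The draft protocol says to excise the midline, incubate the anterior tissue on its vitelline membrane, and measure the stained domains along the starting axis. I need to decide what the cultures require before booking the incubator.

The usual approach would be to cut and leave the tissue to spread, but that leaves a slot between two independently folding neural halves. In chick they often collide and protrude backwards, placing OTX2 behind KROX20. I could mistake a difference in that movement for a species difference in patterning.

I therefore need the midline to heal. I will clear off saline and yolk, then ease the edges together with an eyelash knife. Next I will use a soldering iron at about 250°C to dot burns into the membrane all round the explant. They must be close, because the extraembryonic tissue will expand into any room I leave. I will check that the edges still meet and note the orientation before incubating.

The support for this is only illustrative chick movies and stains, and I cannot assume it transfers to duck. I will pilot burn distances under time-lapse, always combining closure with confinement, and include confined intact embryos.

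Chick needs about 24 hours, while duck should be matched by developmental stage. CHORDIN-positive specimens will get their own analysis.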